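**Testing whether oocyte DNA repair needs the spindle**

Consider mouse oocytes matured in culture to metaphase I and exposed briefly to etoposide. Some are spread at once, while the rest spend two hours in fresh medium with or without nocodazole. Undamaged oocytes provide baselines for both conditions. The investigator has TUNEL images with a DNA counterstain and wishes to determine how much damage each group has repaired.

The customary analysis equates lost fluorescence with repaired DNA, but here it can rank the groups backwards. Damaged bivalents recovering without microtubules become disorganised, and their signal can fall below control levels while breaks persist. Restricted enzyme access is the presumed cause. Drug-only and freshly damaged controls miss the effect, which requires damage followed by recovery without a spindle.

Begin with the recovered oocytes themselves. Score the fractions of cruciform bivalents and normal SMC3 and SMC4 axes, and distrust intensity comparisons wherever structure differs. Next, run comet assays on matching groups, since lysis removes the access problem. Alkaline comets include single-strand lesions, so claims about double-strand breaks also need neutral comets.

For each assay and replicate, calculate:

Fraction remaining = (recovered − undamaged)/(freshly damaged − undamaged).

Accept improved repair only when the comets agree. Weak TUNEL alongside lasting tails and misshapen bivalents indicates hidden damage. If only the images are available, inspect them for disorganisation and report the decrease as probable under-detection. By themselves they establish neither better nor worse repair.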